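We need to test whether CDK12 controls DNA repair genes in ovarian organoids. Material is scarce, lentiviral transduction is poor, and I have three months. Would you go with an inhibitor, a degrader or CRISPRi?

I'd use an inhibitor, with a degrader as confirmation. CRISPRi could consume your three months and your material just establishing lines.

1. Spend the first month piloting THZ531 at about 50, 200 and 500 nM for 6 hours, in a cell line first to spare organoids. Choose the lowest dose that reduces BRCA1, ATR and FANCI by qPCR while sparing short control transcripts.
2. In month two, compare DMSO, THZ531 and the CDK12-selective degrader BSJ-4-116 (start around 50 to 250 nM) in three independent cultures, ideally from different patients. THZ531 also inhibits CDK13, so agreement between them matters. Confirm CDK12 loss and CDK13 retention by blot.
3. Harvest at 6 to 8 hours for low-input RNA-seq, before cell cycle changes lower repair genes indirectly. Look for intronic polyadenylation and loss of distal exons in long genes, the characteristic CDK12 signature.
4. Use any remaining time to stain for RAD51 foci after irradiation, scoring only geminin-positive cells.

Put qPCR primers near the 3' end, because 5' amplicons can miss truncation, and check your organoids' CDK12 status first.

If THZ531 is weak, which drug efflux can cause, try SR-4835, remembering that it also degrades cyclin K and affects CDK13. If you need genetic evidence, Cas9 ribonucleoprotein electroporation avoids lentivirus, but analyse the pool early because knockouts may drop out.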